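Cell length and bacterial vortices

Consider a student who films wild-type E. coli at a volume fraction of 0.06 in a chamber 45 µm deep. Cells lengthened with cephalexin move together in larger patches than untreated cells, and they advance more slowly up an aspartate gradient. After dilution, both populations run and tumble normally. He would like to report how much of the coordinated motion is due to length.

These cells are wild type, so they may carry Antigen 43, an adhesin whose clumping effect cephalexin elongation can greatly amplify. The patches could be aggregates, however well diluted cells swim. The student should examine both dense suspensions for clumps after his longest filming time. If Antigen 43 is responsible, he should repeat both lengths with its gene, flu, deleted. Untreated mutants must resemble the parent in collective motion and chemotaxis, and long mutants must remain separate and swim normally. Only then can he credit length, and the apparent enhancement may vanish or reverse.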